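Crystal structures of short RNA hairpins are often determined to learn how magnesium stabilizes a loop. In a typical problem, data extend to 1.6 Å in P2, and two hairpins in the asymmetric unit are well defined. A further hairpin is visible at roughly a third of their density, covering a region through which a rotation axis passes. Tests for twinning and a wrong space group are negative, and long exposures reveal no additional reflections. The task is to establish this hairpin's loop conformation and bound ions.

Such data arise when a site holds a molecule, its rotated alternative or nothing, without long-range order. Diffraction averages these states, so even a generously contoured map cannot show which orientation owns an ion.

The remedy is to impose order temporarily. If the three states can pack successively along a, triple that edge, provided the symmetry operators still reproduce the ordered hairpins. Translate those into all three subcells, and enter the weak hairpin once, free of overlap, with everything fully occupied. Convert the indices to (3h, k, l). Crucially, assign free-R flags to the unobserved reflections too, leaving earlier flags intact. REFMAC5 then fills in calculated values, and the orientations appear separately.

Rebuild using NCS restraints, recopying the ordered hairpins every cycle to keep them identical. Because the model provides two-thirds of the map terms, check stereochemistry constantly and place ions by coordination geometry.

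Finally, restore the true cell, discard duplicates, set the weak hairpin and its solvent to 0.33, and refine once against the original data for deposition. Support for the technique is slight, and lower resolutions and other occupancies are untested, so inspect the final R-free and residual density.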